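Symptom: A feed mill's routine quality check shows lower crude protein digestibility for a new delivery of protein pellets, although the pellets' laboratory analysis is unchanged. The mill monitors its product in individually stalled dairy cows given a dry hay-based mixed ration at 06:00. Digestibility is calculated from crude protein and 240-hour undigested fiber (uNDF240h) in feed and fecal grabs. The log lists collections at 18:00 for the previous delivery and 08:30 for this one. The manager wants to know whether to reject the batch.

Likely cause: The collections represent different parts of the feeding day. Fecal uNDF240h tends to be lowest 0–4 hours after morning feeding and near its peak around 12 hours. Calculated fiber digestibility follows that cycle, and crude protein estimates are also affected. The old batch was probably flattered and the new one penalized. Rerunning the stored samples cannot remove this difference.

Remedy:

1. Retest both batches, if available, on the same schedule for three days each, once cows have adapted.
2. Collect at 14:00, eight hours after feeding. Alternatively, average collections at 18:00 and the next 06:00 delivery.
3. With dry matter concentrations, calculate digestibility (%) as 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal protein / diet protein)].
4. Label the earlier results with their likely direction of bias, without applying a fixed correction.

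Verification: The evidence for these times is narrow. Sample several cows every 2–3 hours around the clock, pool equal dry weights by cow, and change your hour if it consistently reads above or below those composites. With silage or repeated feeding, measure the daily curve first.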